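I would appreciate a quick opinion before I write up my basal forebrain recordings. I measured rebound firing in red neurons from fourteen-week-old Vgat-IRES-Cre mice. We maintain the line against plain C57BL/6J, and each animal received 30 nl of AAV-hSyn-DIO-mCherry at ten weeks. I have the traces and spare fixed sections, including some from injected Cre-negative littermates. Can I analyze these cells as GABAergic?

Yes, proceed with that analysis. This driver misleads when a reporter cross permanently records early Cre activity, which can mark most cholinergic neurons here. ChAT-Cre crosses usually escape that problem and are about as specific as virus. Your fluorophore arrived in adulthood, four weeks before recording, so developmental Cre could not have activated it.

Since labs get somewhat different results, finish the routine checks on your spare sections. Red cells should contain Vgat RNA and rarely stain for ChAT, and the Cre-negative tissue should be essentially unlabeled.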